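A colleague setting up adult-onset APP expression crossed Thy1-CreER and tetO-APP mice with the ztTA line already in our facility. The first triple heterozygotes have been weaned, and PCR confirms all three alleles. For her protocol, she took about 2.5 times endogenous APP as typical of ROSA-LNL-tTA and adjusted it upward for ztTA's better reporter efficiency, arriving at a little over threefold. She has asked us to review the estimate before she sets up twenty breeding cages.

The efficiency advantage in her calculation belongs to a fluorescent reporter cross, and nobody has measured APP in her own animals. Scaling assumes that both converters work with her driver and responder and differ only in degree. However, a failure of excision, tTA production or responder activation removes the output entirely. PCR for the alleles establishes only that they were inherited.

With neuronal CreER and tetO-APP, ztTA can be silent despite its CAG promoter. Her working estimate should therefore be onefold, meaning endogenous APP alone. I would hold the twenty cages and proceed as follows.

1. Start a cross with ROSA-LNL-tTA, which should give about two- to threefold total APP. Test the existing ztTA animals while it breeds.
2. For each converter, collect about four induced triples and four untreated triples, with similar numbers of nontransgenic, responder-only and converter-plus-responder controls.
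3. Check tamoxifen tolerability, since deaths occur even in young mice. Then give 180 mg/kg intraperitoneally for five consecutive days at about eight weeks, and collect brains two weeks afterward.
4. Look for human APP with 6E10 alongside a known positive lysate. Signal in untreated triples indicates leak.
5. Quantify with Y188 against standards from 0.5 to 4 times endogenous. Fold expression equals the sample's APP/GAPDH divided by the mean nontransgenic APP/GAPDH.
6. If human APP is missing, assay excision and tTA RNA, or simply move to the other converter. Expand only a cross that reaches the level her experiment needs.

Her ztTA mice might still work. The concern rests on one laboratory's experience with one responder and regimen, and its cause is unknown. Her own blot will settle the matter for this colony.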